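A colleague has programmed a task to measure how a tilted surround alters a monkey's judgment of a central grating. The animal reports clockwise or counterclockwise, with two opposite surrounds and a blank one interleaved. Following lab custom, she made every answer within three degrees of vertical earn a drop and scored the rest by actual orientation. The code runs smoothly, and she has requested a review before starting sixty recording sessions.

Most people would start with those free drops, yet the scored trials still punish the illusion. The monkey can gradually learn an offset for each surround, making the effect look weaker. Random or withheld drops share this flaw.

I recommend fitting the psychometric curves jointly after every trial, with informative priors. Model each midpoint as one common decision bias plus that surround's perceptual shift, which is zero for the blank. Pay for "clockwise" when orientation exceeds the estimated shift alone, and "counterclockwise" otherwise. Reporting the percept then pays best, while favoring one response loses reward.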